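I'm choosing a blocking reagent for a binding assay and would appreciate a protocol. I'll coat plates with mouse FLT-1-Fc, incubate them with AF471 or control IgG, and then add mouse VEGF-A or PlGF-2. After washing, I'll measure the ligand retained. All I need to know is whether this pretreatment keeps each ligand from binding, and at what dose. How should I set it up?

Extra care is needed when an antibody is meant to empty receptor that is already occupied. On preloaded mouse FLT-1-Fc, AF471 lowers the VEGF-A signal but not the PlGF-2 signal, for reasons that remain unsettled. Your antibody goes onto empty receptor, however, and you are asking only about preventing binding. An ordinary blocking assay answers that.

1. Coat replicate wells with FLT-1-Fc, and coat receptor-free controls with Fc alone. Block both sets identically.
2. Titrate each ligand without antibody. Choose a concentration that gives a clear signal below saturation and within the linear range of detection.
3. Prepare a dilution series of AF471 and a matching series of control IgG. Add them to both kinds of well and incubate for a fixed period, such as one hour. Leave some wells without antibody to show full binding.
4. Add VEGF-A or PlGF-2 to separate wells, keeping the antibody concentration constant. Use the incubation time and temperature of your intended assay.
5. Include wells with antibody but no ligand, which will show whether your detection reagents recognize AF471 itself.
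6. Wash all wells alike, detect the retained ligand, and subtract the matching Fc-only value from each receptor value.
7. At each dose, calculate percent inhibition as 100 × (1 − corrected antibody signal/corrected control IgG signal).
8. Plot a separate curve for each ligand, and repeat on independent plates. Report the ligand concentration with each curve, since the dose needed can depend on it.

A dose-dependent loss of corrected signal, absent with control IgG, means that pretreatment prevents that ligand from binding under your conditions. Go ahead in the order you proposed, and for each ligand that is blocked, use the lowest dose that reliably gives the inhibition you need.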